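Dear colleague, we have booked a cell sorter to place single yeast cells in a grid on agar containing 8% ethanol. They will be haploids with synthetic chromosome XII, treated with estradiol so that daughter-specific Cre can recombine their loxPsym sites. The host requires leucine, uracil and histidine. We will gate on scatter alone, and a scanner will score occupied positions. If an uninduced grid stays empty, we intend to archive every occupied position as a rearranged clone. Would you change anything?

Make growth on the grid depend on a heritable record of Cre activity as well as ethanol tolerance, and genotype before archiving. Ordinary 8% ethanol selection of this induced strain gives many survivors without detectable rearrangements, despite an empty control. About three quarters look parental by PCR, and sequencing uncovers nothing in most of those tested. Sorting could shift that proportion, but a scatter gate does not read chromosome structure.

1. Run a pilot grid. Regrow about 20 random colonies on ethanol with the parent, and compare PCR products across loxPsym sites.

2. Strengthen the selection if tolerance does not persist. If nearly all remain tolerant and are changed, your present design will serve, with confirmation of archived clones. If many seem unchanged, sequence several at random. Improve the panel if it missed rearrangements, and move to the reporter if the genomes are clean.

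3. Estimate the rearranged share as p + (1 − p)q, taking p from the PCR-changed fraction and q from the rearranged fraction of sequenced negatives. Record both sample sizes and the uncertainty.

4. Build the reporter at HO. Two oppositely oriented wild-type loxP sites should surround convergent URA3 and LEU2 coding regions without start codons. Supply one promoter and start codon upstream, initially reading URA3. Inversion then removes the need for leucine.

5. Carry estradiol-activated Cre on a HIS3 plasmid and induce with 1 µM estradiol, using 8 hours as your first setting. Sort onto leucine-free agar with 8% ethanol and wait three days. Prepare for mostly vacant grids, and spread cells in bulk if recovery is too low.

6. Genotype what grows. Most or all reporter-selected colonies of this strain are rearranged, although the switch itself records only Cre activity.

Archive the confirmed clones, and backcross to map any promising change and recreate it in the parent before annotating it as the cause of tolerance.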